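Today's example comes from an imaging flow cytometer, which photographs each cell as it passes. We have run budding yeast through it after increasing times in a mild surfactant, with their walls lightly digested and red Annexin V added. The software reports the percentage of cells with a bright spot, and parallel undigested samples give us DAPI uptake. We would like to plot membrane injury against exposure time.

A yeast biologist would notice that these samples mix daughters with scarred mothers, in proportions that may drift over time. Bud scars can expose phosphatidylserine without injury, so your curve might just track mothers, even after you subtract time zero.

Rerun the samples with Calcofluor white to show chitin. Mask out Annexin V patches on rings, which are scars, but keep those on solid chitin spots, which form at wounds. Plot the percentage of cells with any patch outside a ring, putting lysed and uniformly bright cells in a separate gate. Evidence for the scar signal is slim, and a single view can hide a ring, so check controls and masks against whole-cell microscope stacks.

Could you just plot DAPI? You would probably miss most wounds, because calcium-dependent resealing seems to outrun the dye. Compare 15 minutes of uptake in plain medium, surfactant, 20 mM EGTA, and both together. A jump confined to the combination supports repaired wounds, but treat its size cautiously, because EGTA may make cells more fragile.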